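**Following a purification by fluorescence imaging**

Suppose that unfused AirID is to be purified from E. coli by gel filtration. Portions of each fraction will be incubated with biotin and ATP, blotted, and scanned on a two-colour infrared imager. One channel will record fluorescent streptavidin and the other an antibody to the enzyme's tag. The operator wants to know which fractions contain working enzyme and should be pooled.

Add an unbiotinylated acceptor-peptide (AviTag) protein, sized differently from AirID, to every test reaction, along with magnesium. Then measure streptavidin fluorescence at that protein's position against a reaction lacking enzyme. Overlap of the two colours at AirID's position is the wrong criterion, since this enzyme shows no detectable self-labelling even when active. Why it does not remains an open question. Substrate fluorescence establishes catalysis alone, and proximity labelling is confirmed later with a bait fusion and a recognised partner. Pool the AirID fractions that label the substrate.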